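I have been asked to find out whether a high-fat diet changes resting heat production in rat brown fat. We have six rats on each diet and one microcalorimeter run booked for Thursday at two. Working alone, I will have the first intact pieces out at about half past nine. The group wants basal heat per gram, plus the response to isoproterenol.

My biggest decision is how those first pieces spend four and a half hours. Habit says ice, perhaps with BIOPS to protect the mitochondria. But mouse brown fat treated that way can lose about half its basal heat, and warming up in the instrument does not bring it back. In nutrient medium at 37 °C, it stays near fresh levels for up to six hours. I will therefore keep my tissue warm and fed. The evidence is thin and comes from mice, so I need a rat pilot before Thursday.

Could isoproterenol serve as my quality check? No, because chilled brown fat can still reach its usual stimulated output. Dividing that by a depressed baseline would make the compromised pieces look the most responsive.

I will use this procedure on both days.

1. I will prewarm high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin to 37 °C.
2. I will cut pieces of about 4–22 mg, borrowing the mouse range, immerse them at once and keep them at that temperature. Alternating diets during dissection will balance the waiting times.
3. I will weigh each piece and add assay DMEM to a total of 200 µL, so oxygen availability is comparable. Assuming 1 mg/µL, a 14 mg piece gets 186 µL.
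4. I will add isoproterenol to the stimulated vials just before sealing, then allow about 45 minutes for equilibration.
5. I will subtract medium-only blanks and calculate heat per gram over one shared window, before any cumulative curve flattens.

For the pilot, I will load morning tissue beside comparable tissue harvested just before the run. I want held basal heat divided by fresh basal heat, with a confidence interval. If that interval allows a loss as large as the diet effect we care about, I will add replicates or recruit a second dissector to shorten the wait.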